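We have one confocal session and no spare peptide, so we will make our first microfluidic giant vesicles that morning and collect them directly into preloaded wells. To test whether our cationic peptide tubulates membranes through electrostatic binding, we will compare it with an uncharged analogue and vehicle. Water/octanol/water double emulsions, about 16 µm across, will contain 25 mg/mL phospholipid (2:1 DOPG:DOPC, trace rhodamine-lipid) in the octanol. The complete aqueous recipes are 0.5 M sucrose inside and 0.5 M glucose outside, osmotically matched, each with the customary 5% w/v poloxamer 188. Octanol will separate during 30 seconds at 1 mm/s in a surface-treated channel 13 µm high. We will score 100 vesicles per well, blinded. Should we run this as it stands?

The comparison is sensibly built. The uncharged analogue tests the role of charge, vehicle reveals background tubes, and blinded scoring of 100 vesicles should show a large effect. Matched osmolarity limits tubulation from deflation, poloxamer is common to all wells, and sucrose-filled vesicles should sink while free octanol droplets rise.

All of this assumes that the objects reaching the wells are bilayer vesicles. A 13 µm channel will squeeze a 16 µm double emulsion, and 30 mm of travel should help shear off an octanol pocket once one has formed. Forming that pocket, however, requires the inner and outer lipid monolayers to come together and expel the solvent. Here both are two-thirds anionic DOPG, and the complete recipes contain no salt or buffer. The monolayers meet tail to tail, though, with their charges facing the water, so this is no clear reason to alter the solutions. What remains unexamined is whether the film holds together as it thins. Poloxamer is plentiful at both interfaces, and being common to all wells is no comfort if it damages vesicles before they reach any of them.

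First principles cannot settle whether it stabilizes or breaks them. It has been found experimentally that glycerol-free preparations with 5% poloxamer can rupture wholesale as the octanol pulls away, possibly through gradients in interfacial tension. The evidence is mixed, since other laboratories regularly make intact vesicles at that concentration without glycerol. These recipes contain none and have never been tried on this device, and failure would cost both the peptide and the only session.

I would therefore hold the experiment until a small, peptide-free trial has shown that the vesicles survive. Encapsulate a water-soluble fluorescent dye and count the rhodamine-bounded vesicles that keep it after losing their oil. A glowing background with little but oil droplets signals bursting. Should that happen, redo the trial with poloxamer reduced to 0.1% w/v outside and 0.02% inside. With enough sealed vesicles for every well, the comparison can proceed as designed.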